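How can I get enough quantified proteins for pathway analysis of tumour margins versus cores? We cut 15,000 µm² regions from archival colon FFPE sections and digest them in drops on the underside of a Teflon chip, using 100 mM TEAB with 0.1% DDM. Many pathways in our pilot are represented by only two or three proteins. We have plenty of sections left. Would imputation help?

Improve recovery first, because imputation cannot restore proteins you never detected. Prepare fresh regions in 13 µL of plain 25 mM TEAB, with no DDM. Drops hanging from Teflon probably lose little protein to adsorption, so detergent has little to rescue, and identifications tend to fall as it rises. Even a low dose can cost coverage. Experience varies among labs, so first compare at least five matched regions with DDM and five without, keeping buffer and volume equal and searching each condition separately. Then use the better preparation for both margins and cores.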